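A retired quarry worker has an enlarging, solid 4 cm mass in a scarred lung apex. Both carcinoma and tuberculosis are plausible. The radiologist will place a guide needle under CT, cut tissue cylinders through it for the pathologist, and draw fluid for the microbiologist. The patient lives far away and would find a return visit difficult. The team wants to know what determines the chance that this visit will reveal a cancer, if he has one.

Start with how the samples arise. A mass can mix viable tumor, scar, inflammation and necrosis. A core cuts one narrow track, so it can be intact and still contain no tumor. Suction gathers loose cells around the tip, including cells from tissue too crumbly to core. The two therefore fail for partly different reasons.

Let m be the probability that cores miss a cancer, and r the probability that the aspirate shows it when they do. Then:

Probability that both miss = m × (1 − r).

If all the fluid goes to microbiology, nobody examines it for tumor, and r is zero. If some is embedded as a cell block, r may be around one half. A miss rate near one in ten then becomes about one in twenty. The block's lower overall sensitivity does not cancel this benefit, because the gain depends only on the cases that cores miss. Some of those have convincing cores, so the block must be routine.

The procedure follows from this.

1. Place two or three cores in 10% formalin, requesting organism stains.
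2. Verify position using the first images, because hemorrhage can enlarge the apparent target, and bloody or necrotic material obscures tumor cells.
3. Replace the gun with a 10 mL syringe and aspirate through the introducer before removing it. Failed coring is no reason to skip this if he is stable.
4. Using volumes agreed with both laboratories, allocate sterile, unfixed fluid to tuberculosis PCR and mycobacterial/fungal culture, with anaerobic culture if bacteria are suspected.
5. Fix what remains in formalin for a paraffin cell block.
6. Accept malignancy from either specimen. Since both can miss, pursue a suspicious mass even if tuberculosis is found.

The value of r rests on thin, retrospective evidence, and extra cores remain a reasonable alternative. Estimate it locally as block-only cancers divided by all cancers missed by cores, including inadequate cores, with diagnoses settled by later tissue or about two years of follow-up.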